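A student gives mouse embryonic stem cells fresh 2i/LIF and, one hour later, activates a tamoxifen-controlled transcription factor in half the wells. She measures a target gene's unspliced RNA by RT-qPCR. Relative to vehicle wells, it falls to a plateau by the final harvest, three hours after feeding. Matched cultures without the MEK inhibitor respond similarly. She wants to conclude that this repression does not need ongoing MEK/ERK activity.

Question 1. When would repression in 2i be poor evidence for her conclusion?

It would be poor evidence if the response took many hours. CHIR99021 causes phospho-ERK to re-emerge about 8 hours after feeding despite 1 µM PD0325901, whether or not anything is induced. Slow responses need testing with PD alone in serum/LIF, which maintains suppression and eliminates the Nanog autorepression still seen in 2i.

Question 2. Does that concern apply to her experiment?

No. Her final harvest comes three hours after feeding, inside the roughly four-hour period when phospho-ERK is undetectable in 2i. A later recovery cannot explain RNA changes that are already complete, so she can keep her medium.

Question 3. How should she finish the analysis?

She should normalise to a stable reference transcript and calculate 1 − (induced/uninduced) per medium across at least three biological replicates. Results differ between laboratories, so her routine inhibitor control should confirm phospho-ERK suppression over those three hours. She can then report that this rapid repression does not require ongoing MEK/ERK activity.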